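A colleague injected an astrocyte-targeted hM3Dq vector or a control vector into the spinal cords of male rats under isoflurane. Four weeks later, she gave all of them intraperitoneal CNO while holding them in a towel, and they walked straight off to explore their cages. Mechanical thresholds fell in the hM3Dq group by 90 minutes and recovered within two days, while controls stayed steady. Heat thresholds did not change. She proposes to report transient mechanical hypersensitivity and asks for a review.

Her interpretation is sound. The dosing procedure becomes a concern when rats are anesthetized during the first minutes of astrocyte activation. Touch and movement in that period appear to make nociceptive synapses strengthen, and without them the synapses weaken. Hypersensitivity can then be missing even though the animals are alert when tested.

Her rats, however, walked around their cages as soon as they had received CNO, so they had ordinary sensory input at the relevant time. The isoflurane was given for surgery four weeks earlier and did not overlap with activation. She has no reason to alter the protocol or add an anesthetized group.

She should proceed with the usual analysis. For each time point, she can calculate every rat's change from baseline, subtract the control mean from the hM3Dq mean, and report the difference with a confidence interval, accounting for repeated measurements. The steady controls argue against an effect of CNO alone, and unchanged heat thresholds are expected with this manipulation. With routine confirmation of expression, she can report transient mechanical hypersensitivity in male rats.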